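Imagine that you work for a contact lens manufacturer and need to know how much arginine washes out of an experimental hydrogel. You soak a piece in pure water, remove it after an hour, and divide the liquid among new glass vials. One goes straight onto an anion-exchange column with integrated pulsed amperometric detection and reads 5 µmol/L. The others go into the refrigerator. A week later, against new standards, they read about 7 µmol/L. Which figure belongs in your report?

Neither is safe until you have tested the container. We tend to suspect glass of stealing analyte, but here it can add signal. Arginine passes almost straight through this column, alongside an unidentified substance associated with unwashed glass, and that contribution can climb to a couple of µmol/L within a week. Data on its size are sparse, so measure it yourself. Inject plain water from freshly filled and week-old vials, and calculate the apparent arginine. If it exceeds one twentieth of your true concentration, your bias exceeds 5%. Then repeat the extraction using polypropylene vials, checked the same way.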